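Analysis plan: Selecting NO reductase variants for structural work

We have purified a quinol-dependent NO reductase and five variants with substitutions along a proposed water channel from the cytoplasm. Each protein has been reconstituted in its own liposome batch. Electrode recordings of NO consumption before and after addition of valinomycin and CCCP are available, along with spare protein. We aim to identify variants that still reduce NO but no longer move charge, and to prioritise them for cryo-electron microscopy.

The natural first move would be to rank the variants by how much they accelerate in the existing recordings. However, valinomycin can inhibit this type of enzyme, and later CCCP does not remove it. A loss of roughly a third would make a 1.5-fold acceleration vanish, so we could end up selecting for drug sensitivity. The evidence for this inhibition is narrow, and we will measure it for every protein.

1. We will first assay each protein in detergent, where no gradient forms, with solvent, each ionophore and their combination. Doses and donor will match the vesicle assay. We define f as the ionophore rate divided by the solvent rate.

2. Fresh liposomes will receive only a protonophore with f near 1, initially 10 µM CCCP. Any substitute will be screened separately. Dividing the old ratios by f will not determine selection, because compounds partition differently into micelles and bilayers.

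3. Coupled and uncoupled traces will run separately until NO is exhausted. We will calculate the respiratory control ratio, RCR = uncoupled rate / coupled rate, at one NO concentration near the optimum, probably 5–10 µM. Slopes above about 20 µM can understate it because excess substrate may inhibit only uncoupled vesicles.

4. To exclude donor-generated gradients, we will use both menadione/dithiothreitol and phenazine methosulfate/ascorbate. A non-electrogenic cytochrome c-dependent NO reductase should remain unstimulated under matching conditions.

5. Each batch will include co-reconstituted aa3-type cytochrome c oxidase, and we will compare RCR for NO / RCR for oxygen. This keeps a leaky preparation from passing as a defective variant. It reports batch quality only, as the enzymes mostly occupy different vesicles.

A reproducible RCR near 2 that passes these controls will count as support for retained electrogenicity, without establishing pumping or a proton route. Variants near 1 in sound batches will undergo direct membrane potential measurements before selection, because a slow, gradient-insensitive step could conceal continuing charge transfer.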